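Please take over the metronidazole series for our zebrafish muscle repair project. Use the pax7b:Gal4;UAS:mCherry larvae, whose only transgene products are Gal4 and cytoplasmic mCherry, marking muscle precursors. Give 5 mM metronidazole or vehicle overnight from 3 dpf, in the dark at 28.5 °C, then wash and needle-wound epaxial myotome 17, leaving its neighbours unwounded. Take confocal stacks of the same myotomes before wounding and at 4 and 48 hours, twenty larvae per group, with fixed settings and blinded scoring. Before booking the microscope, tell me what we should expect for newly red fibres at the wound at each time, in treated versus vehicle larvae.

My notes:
Metronidazole ablation needs a bacterial nitroreductase in the target cell to turn the prodrug into something that damages DNA. These larvae make Gal4 and mCherry and nothing else. The familiar ablation lines carry a nitroreductase-mCherry fusion and look much the same under the microscope, but plain mCherry gives the drug no reason to kill pax7b cells.

Could the exposure hurt them anyway? Overnight at 5 mM is within the range that larvae without the enzyme normally tolerate, and the drug is washed out before a repair period about three times as long as the treatment. Gut bacteria can activate it, but there are few at this age, and the short-lived products are unlikely to reach dorsal muscle. A slight general delay is possible, though hardly enough to resemble precursor loss.

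Timing matters more for what I will see. Four hours is too short for precursors to gather, differentiate and fuse in useful numbers, so I should find torn fibres, debris and perhaps a few red mononucleate cells approaching. By 48 hours they have had time to divide, fuse into surviving fibres and build new ones. Fusion dilutes their mCherry into a much larger volume, but the protein is stable, and lingering Gal4 can add more, so recipient fibres should be visible, if dimmer than precursors.

Normal growth will also turn some fibres red, and others will be red from the start. The pre-wound stacks identify the latter, while the unwounded neighbours give the growth background, which should be small beside a local repair response.

My forecast is essentially no newly red fibres at 4 hours in either group, then a clear cluster at the wound at 48 hours, similar in treated and vehicle larvae. I am very confident there will be no targeted ablation, and less sure of absolute counts. Before booking, I will tell the project lead that this series is a drug-only control, and that testing whether repair needs these cells requires a nitroreductase line.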